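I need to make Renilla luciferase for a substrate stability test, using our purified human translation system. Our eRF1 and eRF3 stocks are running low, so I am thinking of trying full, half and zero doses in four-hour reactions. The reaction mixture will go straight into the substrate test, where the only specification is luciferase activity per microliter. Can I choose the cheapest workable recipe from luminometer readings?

Yes, choose it from the luminometer readings. Long reactions without release factors cause trouble when light output is taken as evidence of correct termination. Activity drops only a little, while some of the protein shifts into slower, RNase-resistant bands. That outcome varies from lab to lab, so someone studying termination should check product size on a blot with and without the factors.

Your only specification is activity per microliter, though, and the luminometer measures exactly that. Enzyme that produces light counts toward your yield whatever its length, so a blot would not change your choice.

Set up the three doses in replicate from one master mix, and include a reaction without mRNA for background. Incubate them all for four hours, dilute equal volumes into the instrument's linear range, and read them at the same interval after adding substrate. Subtract the background and calculate activity per microliter. Then use the lowest release factor dose that meets your specification, including zero if it does.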